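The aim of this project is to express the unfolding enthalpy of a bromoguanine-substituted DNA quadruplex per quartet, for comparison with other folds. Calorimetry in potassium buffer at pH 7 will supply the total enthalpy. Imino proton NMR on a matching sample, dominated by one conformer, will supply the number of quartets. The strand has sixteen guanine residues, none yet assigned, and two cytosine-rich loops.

The divisor will come from a pH series. A cytosine-capped quartet is known to lose its imino signal near neutrality in one brominated DNA fold, and dividing by three instead of four would inflate our result by a third.

We will acidify the already folded NMR sample in steps from pH 7 to 4, acquiring each spectrum at 25 °C. It will not be reannealed, so that it retains the conformer mixture used for calorimetry. Because iminos may overlap, we will calculate N = A/(4a), where A is the dominant conformer's summed Hoogsteen imino area and a is its area for one proton.

Unchanged spectra will mean that we divide by the neutral count. A new family of aromatic peaks will suggest refolding, in which case we will obtain N by placing every guanine with labels and NOEs at pH 7. Added imino area with the fold and its share preserved will be tested for quartet membership by H1–H8 NOEs. We will exclude any loop or tail signal and divide the enthalpy by N at the fullest quartet intensity.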